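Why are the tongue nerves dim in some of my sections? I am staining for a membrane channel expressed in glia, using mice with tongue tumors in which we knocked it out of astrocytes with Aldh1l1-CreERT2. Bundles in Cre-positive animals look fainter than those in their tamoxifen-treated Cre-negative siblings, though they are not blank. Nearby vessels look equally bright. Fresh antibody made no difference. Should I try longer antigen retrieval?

You may well be seeing real deletion in Schwann cells. The line is used for astrocytes, but Aldh1l1 also colocalizes with S100 in tumor-bearing tongue, and the driver can reduce a floxed protein in the nerves there. Dim bundles beside normal vessels fit that explanation better than poor retrieval.

Keep staining and exposure identical across genotypes. Add S100 and use it to select the glial area, so that faint bundles are not missed. Measure channel intensity above background and compare the groups with each mouse contributing one value. Then co-stain for Aldh1l1 and, if you can, look for Cre reporter activation in SOX10-positive nerve cells or for the deleted allele in dissected nerve. These checks matter because the existing evidence involves only one floxed protein and does not tell us how efficiently the cells recombine.

I would not expect blank nerves. Some Schwann cells may keep an allele, old protein takes time to clear, and any axonal signal stays. Also reconsider calling any phenotype astrocytic until a second driver or local manipulation supports that.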